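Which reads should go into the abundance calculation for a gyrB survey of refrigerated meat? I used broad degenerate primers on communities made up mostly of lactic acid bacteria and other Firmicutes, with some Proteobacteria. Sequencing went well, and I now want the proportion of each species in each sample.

Include reads from both gyrB and its paralogue parE. Such primers amplify both in Firmicutes, and parE supplies about 60–95% of the reads for many meat species. Proteobacteria yield only gyrB, so keeping that gene alone undercounts those Firmicutes severalfold and favours everything else.

Assign reads against references for both genes, sum the two counts per species, and divide by the sample's total for both. Do not halve the sums, which are not generally inflated. Results are semiquantitative and validation is limited, so check a mock community made with your primers.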